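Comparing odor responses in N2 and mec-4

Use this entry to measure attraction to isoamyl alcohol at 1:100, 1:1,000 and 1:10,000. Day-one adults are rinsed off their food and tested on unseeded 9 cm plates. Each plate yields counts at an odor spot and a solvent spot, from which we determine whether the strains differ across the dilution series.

Each count reflects both when worms set off and how well they navigate. Rinsing leaves mec-4 clumped for about 15 minutes, so odor applied immediately favors N2. Omitting worms at the origin does not equalize exposure.

1. Plate worms centrally without odorant or azide, and wick away the buffer so they can crawl.
2. Give both strains 15 minutes and verify dispersal. This matters most because it lets both meet a fresh gradient. Any extension applies to both.
3. Apply 1 µL of odorant and, opposite it, 1 µL of solvent to control for chance arrivals.
4. After 5 minutes, add 1 µL of 1 M sodium azide per spot. Azide present from plating could trap worms prematurely.
5. Leave all plates for 2.5 hours so slow animals can arrive. Stay at 18–22°C, since warmth alters results.
6. Count paralyzed worms in one microscope field per spot and compute (odor − control) / (odor + control). Including nonarrivals drags slow strains toward zero.
7. Record the fraction trapped, since sparse counts are unreliable.

The timings are practical rather than optimized, so pilot them with your allele.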